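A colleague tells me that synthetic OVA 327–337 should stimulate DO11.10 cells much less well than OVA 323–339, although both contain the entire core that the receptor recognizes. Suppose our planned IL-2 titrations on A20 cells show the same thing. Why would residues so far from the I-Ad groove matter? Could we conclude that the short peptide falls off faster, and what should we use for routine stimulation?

Your colleague is right: expect roughly sevenfold lower potency and a plateau reduced by a third. The cause is unsettled, as working through the measurement shows.

Before IL-2 appears, a peptide must survive in culture, load onto I-Ad, remain there and trigger the receptor. The titration combines all these steps, so a loss at any of them can shift it. The flank might stabilize binding, or it might protect against proteases. Your curves couldn't establish faster dissociation.

Substitution does separate length from identity. If length were everything, two glycines at positions 325 and 326 would repair the defect. They restore the plateau but leave a three- to fourfold potency gap. Length therefore helps, and one or both native residues contribute something further.

Finally, beginning at native residue 325, four places before the core, gives full activity while retaining the overlapping 327–335 register. Whatever that register does, you needn't remove it.

The design follows without a mechanism. Keep all four native flanking residues, and use C-terminally amidated 325–337 for routine work.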